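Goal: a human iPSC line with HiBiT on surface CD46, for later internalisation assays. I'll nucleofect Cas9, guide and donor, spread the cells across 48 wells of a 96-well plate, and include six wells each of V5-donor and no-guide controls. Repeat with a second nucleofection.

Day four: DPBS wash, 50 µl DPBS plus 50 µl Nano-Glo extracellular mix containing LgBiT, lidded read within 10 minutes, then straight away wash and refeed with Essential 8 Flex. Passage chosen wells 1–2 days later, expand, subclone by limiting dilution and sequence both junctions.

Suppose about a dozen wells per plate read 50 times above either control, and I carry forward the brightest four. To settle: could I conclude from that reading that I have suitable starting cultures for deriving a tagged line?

LgBiT cannot enter intact cells, so a signal 50 times above both controls points to wells containing cells with surface HiBiT. Could the screen itself cost me those cultures? iPSCs tolerate dissociation and prolonged starvation poorly, but these remain attached, spend roughly 10–15 minutes in DPBS and a nonlytic reagent, and are refed immediately. Some colony edges may retract, but losing all four wells is very unlikely, and they have 1–2 days to recover before passage. Each will be a mixture of edited and unedited cells, which subcloning and junction sequencing will resolve. The reading holds, and the brightest four are suitable starting cultures.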